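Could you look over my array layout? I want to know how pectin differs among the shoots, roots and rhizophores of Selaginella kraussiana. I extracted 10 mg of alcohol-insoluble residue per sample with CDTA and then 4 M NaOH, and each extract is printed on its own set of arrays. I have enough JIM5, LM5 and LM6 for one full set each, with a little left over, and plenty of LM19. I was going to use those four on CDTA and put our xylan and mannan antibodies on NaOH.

Give all four pectin antibodies to the NaOH arrays first. Selaginella is a spikemoss, and in spikemosses the homogalacturonan, galactan and arabinan epitopes are released mainly by alkali. Your layout could make all three organs look nearly free of pectin.

That includes JIM5. It prefers partly methyl-esterified homogalacturonan and alkali strips esters, yet it can still detect homogalacturonan extracted with 4 M NaOH. Its performance after alkali varies between labs, so read it beside LM19, which binds the unesterified form. Your xylan and mannan antibodies can stay where they are.

Spend the leftovers on CDTA arrays, because the pattern is firmly established in only one spikemoss species. For each antibody, calculate NaOH signal / (CDTA signal + NaOH signal), using unsaturated spots that represent equal starting wall mass. This is a share of signal, so do not report it as a mass fraction or infer native esterification from the NaOH spots.

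If an organ still looks poor in pectin, measure sugars in its starting walls, both extracts and the final residue before saying so.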